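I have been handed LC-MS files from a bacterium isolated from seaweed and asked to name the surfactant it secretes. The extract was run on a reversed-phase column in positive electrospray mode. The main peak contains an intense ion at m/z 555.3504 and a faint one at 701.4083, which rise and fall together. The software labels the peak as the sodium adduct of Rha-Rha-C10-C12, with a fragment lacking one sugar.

The faint ion is one rhamnosyl residue heavier, 146.0579 Da, and tracks the intense one exactly. I cannot assume it is the parent, since electrospray can apparently attach rhamnose as well as remove it. Its mass would fit either way.

I will search its trace for a separate, earlier peak. Without one, my provisional call is Rha-C10-C12 with a probable source artifact. Intensity alone proves nothing, and the evidence for addition is thin, so I will compare retention with both standards and see whether similarly concentrated pure mono-rhamnolipid generates the heavier ion.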